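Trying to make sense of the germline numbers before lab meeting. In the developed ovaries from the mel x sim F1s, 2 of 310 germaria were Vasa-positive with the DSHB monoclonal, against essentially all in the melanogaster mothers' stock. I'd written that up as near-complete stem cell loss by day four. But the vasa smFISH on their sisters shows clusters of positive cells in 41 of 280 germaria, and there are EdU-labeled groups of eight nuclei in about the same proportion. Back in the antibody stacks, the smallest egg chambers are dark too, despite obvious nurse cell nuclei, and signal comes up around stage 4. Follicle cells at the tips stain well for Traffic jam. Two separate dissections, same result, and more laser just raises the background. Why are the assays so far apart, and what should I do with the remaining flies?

The antibody is almost certainly missing early germ cells. The DSHB monoclonal recognizes only melanogaster Vasa, and these hybrids can express just the simulans protein until about stage 4, which fits your dark chambers with nurse cells. Good Traffic jam staining argues against general access problems. Report germ cells in about 15% of germaria in developed ovaries by smFISH, still a substantial depletion. Drop "near-complete stem cell loss," since neither assay identifies stem cells.

1. The delay is unexplained and may vary by cross, so co-stain some F1s and both parents with the monoclonal and a polyclonal anti-Vasa. Confirm that the polyclonal stains both species' germaria, and set exposure on the F1s, which can be dim. Germaria positive only with the polyclonal are the ones you missed.
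2. Use most for Hts (1B1) and pMad, scoring positive cells with spectrosomes touching the cap cells. Fall back on smFISH for germline identity.
3. Age the rest to days 10 to 14 to test for progressive loss, using the polyclonal or smFISH.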